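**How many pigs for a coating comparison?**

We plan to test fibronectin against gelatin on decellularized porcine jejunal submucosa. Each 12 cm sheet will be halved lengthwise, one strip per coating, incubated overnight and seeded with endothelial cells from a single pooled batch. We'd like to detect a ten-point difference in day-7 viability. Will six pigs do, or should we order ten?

**Best answer**

Cell donor variation is the usual worry, but your pooled batch covers that. I'd look at how each treatment gets its own territory. When groups are drawn from different places, a difference between the places is credited to the groups. Molecular biologists meet this when a DNA replication origin seems stronger merely because it was measured nearer the peak of its signal.

Your sheets have smooth and wrinkled regions side by side, and a lengthwise cut can separate them. Day-7 endothelial viability runs roughly 40 points higher on smooth tissue, despite similar collagen and histology and acceptable residual DNA. The evidence is limited, and coatings might alter that gap, but even a fraction of it could flatter whichever coating gets the smooth side. Ten pigs cut alike would just repeat the bias.

Photograph the regions, cut along their boundary, and randomize pieces of each to both coatings. Calculate fibronectin minus gelatin within each region of each pig, pooling regions only if the differences agree. Pilot that layout, then choose your number of pigs from how much those differences vary between animals.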